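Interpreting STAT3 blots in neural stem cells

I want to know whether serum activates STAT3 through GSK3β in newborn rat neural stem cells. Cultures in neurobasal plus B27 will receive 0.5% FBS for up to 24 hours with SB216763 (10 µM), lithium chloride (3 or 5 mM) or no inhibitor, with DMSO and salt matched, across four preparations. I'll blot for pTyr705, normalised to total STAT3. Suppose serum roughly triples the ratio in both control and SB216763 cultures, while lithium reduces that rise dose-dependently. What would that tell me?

The ratio of pTyr705 to total STAT3 reports activation independently of protein abundance. Lithium and SB216763 both inhibit GSK3β, but lithium also has other targets, including inositol monophosphatase. If serum acted through GSK3β, both drugs should blunt the rise.

Could SB216763 simply have failed to inhibit the kinase? That is unlikely. It enters cells readily, inhibits the purified enzyme at tens of nanomolar and works in cultures at a few micromolar, so 10 µM is a standard effective dose. Lithium, half-maximal at roughly 1 to 2 mM, gives only partial inhibition at your doses and is unlikely to be suppressing the kinase where SB216763 does nothing. A β-catenin blot could document this for publication.

Your result would therefore indicate that serum activates STAT3 without needing GSK3β activity, and that lithium restrains this activation through another target. The matched controls exclude solvent and salt effects, although these blots cannot identify which target lithium is acting on.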